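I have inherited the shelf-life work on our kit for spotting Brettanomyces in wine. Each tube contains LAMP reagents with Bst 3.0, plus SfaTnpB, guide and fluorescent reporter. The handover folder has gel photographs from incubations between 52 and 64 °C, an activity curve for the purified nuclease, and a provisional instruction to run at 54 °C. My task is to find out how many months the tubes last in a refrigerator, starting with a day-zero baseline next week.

A reporter signal needs less amplicon than a gel can show, because every activated nuclease cleaves many reporters. Those photographs therefore cannot justify 54 °C. Neither can the activity curve, since SfaTnpB works alone at temperatures where the assembled assay fails. With a dark baseline, I could not measure decay at all.

So I will first try complete tubes at 42–54 °C, every two degrees, comparing fluorescence from roughly 1,000 copies against water controls. I will also test cleavage of a constant amount of heat-inactivated amplicon with and without primers, polymerase or both. If they interfere, I will try cutting primers by two-thirds and the other LAMP reagents by about 30%.

A dilution series at the cooler settings will then show which consistently catches the fewest copies in 40 minutes with negative controls. I anticipate 46–48 °C, though our primers may differ, and I will extend the range if its edge wins. After checking wine extracts and related yeasts against qPCR, I can fix the recipe and put tubes into storage.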